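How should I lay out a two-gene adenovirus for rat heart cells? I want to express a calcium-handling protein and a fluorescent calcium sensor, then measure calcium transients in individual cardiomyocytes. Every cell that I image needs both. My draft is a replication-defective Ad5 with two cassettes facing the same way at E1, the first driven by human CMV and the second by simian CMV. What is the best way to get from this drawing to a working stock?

Keep human CMV upstream, but try human EF1α downstream, and give the cassettes different polyadenylation signals. That overall layout at E1 of Ad5 gives a usable vector with other genes, so it is the first thing to try with yours.

Simian CMV looks comfortably different from human CMV, at about 61% identity. Yet in the chimpanzee adenovirus ChAd63 grown in HEK293 cells, the gene between them can be almost gone within three passages, probably through promoter recombination. The rate may differ in your vector, but you risk imaging bright cells that lack your protein. Mixing two single-gene viruses and titrating their ratio would suit you only if some cells could go without one gene.

At the passage you intend to use, extract DNA from purified virus. Digest it beside the parental plasmid with enzymes that release the upstream gene. A weaker gene band plus new bands means rearrangement, while matching patterns exclude major loss, though not a small deleted population. Start imaging once you have a stock that matches.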